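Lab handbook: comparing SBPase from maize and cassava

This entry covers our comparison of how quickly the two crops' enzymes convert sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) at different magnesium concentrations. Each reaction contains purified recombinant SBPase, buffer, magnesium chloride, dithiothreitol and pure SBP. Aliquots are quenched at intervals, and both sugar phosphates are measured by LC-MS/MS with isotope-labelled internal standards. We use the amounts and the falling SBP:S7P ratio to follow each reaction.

An SBP peak counts everything with the right retention time, mass and fragments, whether or not SBPase can act on it. This matters in maize and cassava leaf extracts, where half or more of the signal can stay unlabelled in ¹³CO₂, pointing to an inactive pool or a lookalike compound. For leaves, we would measure the fraction that labels or show that our conclusions hold without SBP.

These reactions, however, contain pure substrate and purified enzyme in one solution. There is no compartment to hold a separate pool and no leaf extract to supply a lookalike. Use the total amounts as measured.

1. Calibrate both compounds with authentic standards in quenched reaction buffer, covering the expected concentrations. Salts affect ionisation, so standards and samples need the same background.
2. Divide each peak area by that of its internal standard, and read the amount from the calibration curve. This corrects for variation in injection and detector response.
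3. Inspect a time-zero sample and a control without enzyme. These show any S7P that was present initially or formed without catalysis, which should be subtracted.
4. Confirm that SBP plus S7P stays constant. The reaction converts them one for one, so a drifting sum suggests a handling or calibration error.
5. Plot SBP:S7P to follow progress, and take the initial rate from the early, linear rise in S7P. Later points are affected by substrate depletion and product accumulation.
6. Divide each rate by the amount of enzyme, and compare independent preparations at matched pH, temperature, magnesium and reductant. All of these conditions influence SBPase activity.

Report the rates and ratios with their replicate variation. No labelling experiment or correction for an inactive fraction is needed.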